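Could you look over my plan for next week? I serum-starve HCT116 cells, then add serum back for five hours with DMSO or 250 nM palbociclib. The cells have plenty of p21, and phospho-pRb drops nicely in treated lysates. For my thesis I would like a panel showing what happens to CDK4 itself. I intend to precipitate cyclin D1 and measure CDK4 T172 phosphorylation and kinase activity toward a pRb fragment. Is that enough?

Add a p21 precipitation, because that is where you should expect both measurements to fall. On cyclin D1 beads, expect both to persist.

Most cyclin D1-CDK4 carries p21 in untreated cells, but palbociclib apparently leaves the active complexes p21-free. The cyclin antibody still collects them, and washing should remove the reversible drug. Neither precipitate can substitute for the other.

1. Keep phospho-T826 pRb over total pRb as your evidence of cellular inhibition.
2. Divide each lysate among cyclin D1, cyclin D3 and p21 antibodies. Measure activity, CDK4, cyclin and p21 in each.
3. Run two-dimensional gels, where phospho-T172 CDK4 is the most acidic form. Report its share of total CDK4, activity per CDK4, and CDK4 recovery.
4. Treat a parallel dish with roscovitine throughout stimulation to show that you can detect a loss of cyclin-bound phosphorylation.

Do not raise the dose because cyclin-associated activity survives. The pattern rests on qualitative blots from one line, so test the explanation by depleting p21 and precipitating cyclin D1 from the supernatant. The active kinase should still be there.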